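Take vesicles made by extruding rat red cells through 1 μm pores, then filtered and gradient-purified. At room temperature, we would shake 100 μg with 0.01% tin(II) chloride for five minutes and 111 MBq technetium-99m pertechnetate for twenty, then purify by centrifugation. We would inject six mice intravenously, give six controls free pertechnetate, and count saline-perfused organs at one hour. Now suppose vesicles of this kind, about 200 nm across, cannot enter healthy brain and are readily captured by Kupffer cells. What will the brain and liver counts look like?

I start with what stannous labelling relies on. In intact red cells, tin reduces pertechnetate and the technetium binds mainly to haemoglobin. Extruded vesicles lose some haemoglobin, but should retain some along with membrane proteins, so they have suitable binding sites. What they lack is the easy, low-speed washing of whole cells. A spin that pellets vesicles may also collect technetium-tin colloid, which goes to the liver too. That could inflate the liver figure, although it would have to carry much of the activity to be the main explanation. With protein available to bind the label, I would treat it as a possible contaminant and measure it in a vesicle-free preparation.

I also wonder whether labelling could damage or aggregate the vesicles. Brief room-temperature exposure to dilute tin is mild, and modest changes in size or shape would neither open the blood-brain barrier nor prevent Kupffer cell capture. It would take extensive aggregation into micron-sized clumps to divert much of the dose to the lungs. That seems unlikely, and sizing before and after labelling would reveal it.

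Could the brain look positive anyway? Perfusion removes most blood-borne activity, and free pertechnetate is itself largely excluded by the intact barrier. Residual blood and choroid plexus uptake should contribute only traces.

I therefore expect high liver counts and brain counts near background. As rough estimates, the liver should hold tens of percent of the injected dose and the brain around a tenth of a percent or less, with substantial splenic uptake as well. The pertechnetate controls should have much lower liver counts, prominent thyroid and stomach activity, and similarly very low brain counts. A small brain difference between the groups would not demonstrate vesicle entry.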